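Dear student,

It is tempting to credit a replaced gene when a bacterial metabolic mutant regains its susceptibility to viruses. Yet the sugar used to switch that gene on can restore susceptibility alone, in some cases probably by bypassing the blocked step.

Similarly, a light-based assay for tagged protein in delivery particles can glow with untagged particles, possibly because their proteins weakly activate the detection enzyme. Buffer blanks miss this. In both cases, the control lacks more than the thing being tested.

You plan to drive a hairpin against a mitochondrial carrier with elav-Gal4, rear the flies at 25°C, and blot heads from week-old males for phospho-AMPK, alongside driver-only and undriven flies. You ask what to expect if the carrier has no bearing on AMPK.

Only your experimental flies make a hairpin, and whatever accompanies a treatment can be mistaken for its intended action. Hairpin expression is your sugar or particle, and the carrier would get the credit.

Expect a rise anyway. On limited evidence, even a targetless neuronal hairpin can lift head phospho-AMPK two- to threefold, perhaps by activating the RNAi machinery. Neither of your controls can exclude that, and a second hairpin could repeat it. Cross the same driver to a GFP hairpin, matching vector, insertion site and background. Add two or three hairpins against unrelated genes and blot everything together. Divide your knockdown signal by the GFP-hairpin signal, and suspect a specific role only if it clearly exceeds all the control hairpins.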